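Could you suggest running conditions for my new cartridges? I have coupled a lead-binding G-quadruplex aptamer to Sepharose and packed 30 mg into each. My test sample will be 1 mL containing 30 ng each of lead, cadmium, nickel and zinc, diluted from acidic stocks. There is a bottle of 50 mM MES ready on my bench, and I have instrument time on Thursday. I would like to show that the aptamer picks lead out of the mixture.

Use 5 mM magnesium chloride at pH 6.0, with nothing else added, in place of your MES. In MES alone, divalent metals stick to the backbone and support, so even unrelated DNA can give convincing lead recovery. Your medium has to suppress that binding.

Dissolve the hexahydrate at 1.02 g/L and pack a matching poly-T cartridge. Working at 4 °C, pass 5 mL through each bed, then apply your sample made up in the same solution. Check its pH first, since nothing buffers those acidic stocks. Follow with a 5 mL wash, as a short rinse blurs the difference between sequences.

Move to room temperature and release the lead with 3 × 250 µL of 1 mM EDTA at pH 6.0, letting each portion stand for seven minutes.

Measure all four metals in the flow-through, wash and eluate. The aptamer eluate should contain around four fifths of the lead and under 15% of each competitor. Poly-T should yield only about a tenth of the lead. If it yields much more, extend the wash or recheck the medium.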